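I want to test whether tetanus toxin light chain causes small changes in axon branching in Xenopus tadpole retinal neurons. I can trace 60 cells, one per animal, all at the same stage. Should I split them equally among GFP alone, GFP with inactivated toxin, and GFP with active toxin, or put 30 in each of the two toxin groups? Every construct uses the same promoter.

**Best answer:** Larger groups are attractive, but they would leave you measuring from a near copy of the treatment, with no way to see what that copy does. When a stand-in carries a little of the real effect, the difference comes out too small, and replication just makes the underestimate more precise.

Immunologists see this with cells in collagen. A control with equal attractant inside and outside the gel can still produce outward movement, possibly from a leftover gradient, and subtracting it understates attraction.

Your inactivated construct could behave that way. If it edges branching toward the active phenotype, a small real change might be written off as nothing.

I'd use three groups of 20. The inactivated toxin used in Drosophila, IMPTNT-V, can slightly alter branching itself and may retain some activity. That's thin evidence for tadpoles, but the GFP-only group lets you check. Draw all three groups from each clutch. Report active versus GFP for the total change, inactivated versus GFP for the control's contribution, and active versus inactivated for the remainder. Give confidence intervals, and call the control neutral only if its interval excludes any shift you would care about.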